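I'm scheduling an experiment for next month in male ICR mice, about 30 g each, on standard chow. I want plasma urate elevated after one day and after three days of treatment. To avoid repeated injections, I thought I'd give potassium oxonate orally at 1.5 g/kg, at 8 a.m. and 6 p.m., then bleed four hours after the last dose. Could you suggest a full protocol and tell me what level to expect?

With oxonate alone, expect no detectable increase at either duration. That dose looks generous beside injection protocols, but it doesn't raise four-hour plasma urate in chow-fed ICR mice. Most likely it leaves some uricase working, although urate could also climb and fall before you bleed.

Results aren't uniform across labs, so begin with a small check. Give saline or oxonate for your intended durations, keeping food access and sample processing the same, and measure at roughly one, two, four and eight hours after the final dose. You'll learn whether there is a usable window, though the cause will remain open.

For the main experiment, I would prepare to add inosine. Make a fresh saline suspension containing 300 mg/mL each of inosine and oxonate, and gavage 5 mL/kg twice daily. That delivers 1.5 g/kg of each, in 150 µL for a 30 g mouse.

Use four groups: saline, the mixture, oxonate alone as background, and inosine alone to reveal its own effects. Keep your four-hour bleed. You can dilute the plasma straight into ice-cold 5% perchloric acid and measure within 24 hours, which is serviceable without being proven better than other handling.

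The mixture gives about 120 µM. That is the floor of the normal human range, so don't describe it as human-level hyperuricemia. After a single day's dosing, the increase wears off over one to three days. Tissue urate doesn't follow plasma upward, so assay any organ you care about.

A longer alternative exists in Kunming mice fasted before sampling, where seven daily oral doses of 250 mg/kg oxonate raise serum urate, together with kidney injury. Why that differs is unresolved, and trying it would require your own time course and kidney assessment.

If your pilot gives enough of a rise at a workable time, stay with oxonate and sample then. Otherwise, go ahead with the mixture.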